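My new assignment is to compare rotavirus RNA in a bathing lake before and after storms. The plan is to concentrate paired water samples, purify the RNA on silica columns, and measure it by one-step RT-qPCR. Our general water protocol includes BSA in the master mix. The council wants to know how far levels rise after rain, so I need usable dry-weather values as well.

Those low baseline values need all the sensitivity I can get, and BSA may not supply much. For norovirus, it hardly shifts Ct in at least one purified water concentrate where T4 gene 32 protein cuts several cycles. That makes the protein my first candidate for rotavirus, though the virus is different and labs report uneven results. I'll spike dry-weather and storm extracts with target RNA, then run triplicates with and without 25 ng/µL. I'll adopt it for both sample sets and the standards only if it recovers detection or gives a drop exceeding replicate spread.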